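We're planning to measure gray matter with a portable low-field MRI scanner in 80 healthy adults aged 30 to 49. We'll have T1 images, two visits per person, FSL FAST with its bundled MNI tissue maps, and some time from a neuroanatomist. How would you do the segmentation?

First decide what the software gets to presume. Whatever a model presumes wrongly tends to resurface in its results. Neutron scattering fits that presume a simple oil-water boundary can overstate its area with sugar surfactants, probably because a layer is missing from the model.

For you, the presumption would be the MNI maps. On conventional scans they can bias FAST even when they only start it off, apparently undercounting gray matter, and averaging the outputs into cohort priors retains some bias. I'd suspect that at low field too, though I can't assume it. Your two visits could agree and both be wrong.

Segment without priors first, then warp and average the tissue maps by decade. Resegment with these at initialization and final classification (`-A`, `-a`, `-P`). Before committing, have your neuroanatomist label held-out scans, and check gray matter overlap and signed volume error against prior-free and MNI-seeded runs.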